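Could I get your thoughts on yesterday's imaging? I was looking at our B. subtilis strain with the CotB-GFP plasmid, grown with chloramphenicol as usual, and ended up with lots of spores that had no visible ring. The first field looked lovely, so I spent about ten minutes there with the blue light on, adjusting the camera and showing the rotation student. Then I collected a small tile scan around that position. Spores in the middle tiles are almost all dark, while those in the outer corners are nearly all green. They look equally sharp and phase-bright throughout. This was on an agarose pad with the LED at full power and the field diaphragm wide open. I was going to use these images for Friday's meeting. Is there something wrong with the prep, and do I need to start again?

Your prep is almost certainly fine, and you don't need to start again. This looks like photobleaching: ten minutes at full LED power bleached the GFP around your first field, and the open diaphragm exposed an area larger than the camera sees. That explains the dark middle tiles and green corners. Plasmid loss or poor expression would scatter dark spores across the whole pad, and equal sharpness argues against a focus problem.

To confirm it, put the same prep on a fresh pad and take one image of an untouched field. Nearly all the spores should have rings, as they did in your corners.

Then collect Friday's images in the same session. Find and focus in phase contrast, close the field diaphragm to just outside the camera's view, and start around 10 to 20% LED power with a 200 to 500 ms exposure. Set the camera on a spare field, then move well away and have the light on only during capture. Leave space between fields, since overlapping tiles get exposed twice.

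Don't use yesterday's scan to quantify brightness or the fraction of positive spores. If you can't get microscope time, the corner tiles will do as illustrations, provided you mention the bleaching. Next time, a saved snapshot will let you show the student around for as long as you like.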